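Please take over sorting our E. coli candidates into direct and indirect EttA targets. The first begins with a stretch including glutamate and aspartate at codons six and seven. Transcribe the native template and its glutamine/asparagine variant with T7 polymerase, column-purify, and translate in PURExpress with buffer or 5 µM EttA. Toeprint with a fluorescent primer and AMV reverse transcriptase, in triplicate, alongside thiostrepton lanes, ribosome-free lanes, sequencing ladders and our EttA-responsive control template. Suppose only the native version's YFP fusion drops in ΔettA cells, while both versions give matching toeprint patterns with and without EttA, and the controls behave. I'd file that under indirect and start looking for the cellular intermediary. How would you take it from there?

A toeprint appears when a ribosome stays on its message firmly enough to stop reverse transcriptase. That suits initiation complexes, antibiotic arrests and stable peptide-induced stalls, so the question is whether this candidate's defect would leave such a complex.

Acidic residues near the start of a protein may not. While the nascent chain is too short to be well anchored in the exit tunnel, glutamate and aspartate can destabilise the ribosome, leading to subunit separation or peptidyl-tRNA loss. A ribosome that aborts around codon seven leaves nothing there to block the enzyme. EttA could directly prevent that loss and raise protein output while the band patterns looked alike. The cellular result, in which EttA dependence disappears with the two charges, fits this possibility well.

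The controls do not close the gap. Thiostrepton reports initiation, ribosome-free lanes identify stops caused by RNA alone, and the responsive template shows that EttA works on a substrate with a visible toeprint. That last control does make inactive protein or unsuitable nucleotide conditions unlikely, and 5 µM should exceed the ribosome concentration, roughly twofold. The substitutions could also alter RNA folding or a small-RNA site, but matching initiation signals would argue against a large folding effect, and nothing yet points to a regulator.

There is therefore a considerable risk of filing a direct target as indirect, although abortive translation remains only a hypothesis. Keep the candidate unresolved and add one experiment before seeking an intermediary: measure full-length product from both YFP fusions in PURExpress, with and without EttA, while synthesis is still linear. Selective stimulation of the native version would be strong evidence of direct action. If output is also unresponsive, searching for a missing cellular factor or condition becomes reasonable.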